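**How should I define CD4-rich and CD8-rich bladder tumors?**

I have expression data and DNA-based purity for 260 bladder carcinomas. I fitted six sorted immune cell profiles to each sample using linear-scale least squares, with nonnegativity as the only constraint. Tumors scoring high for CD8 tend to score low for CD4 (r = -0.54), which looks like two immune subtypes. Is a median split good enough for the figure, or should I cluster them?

**Best answer**

Either could turn a fitting artifact into subtypes. CD4 and CD8 profiles resemble each other, so the solver can trade one for the other cheaply. Meanwhile, a gene with ten times the residual costs a hundred times as much. A few genes that are hugely expressed in tumors can therefore decide the split, creating your seesaw. Filtering on the references alone won't find them, because they may look ordinary there.

I would rerun it this way, paying most attention to steps 5 and 6.

1. Keep immune signature genes that decline with purity (r ≤ -0.2, P ≤ 0.05).
2. Batch-correct tumors and references jointly. Take median profiles from at least ten samples per cell type. Where types correlate at 0.9 or higher, retain just one.
3. Discard every gene in the top 1% of signature expression in any reference.
4. For each tumor, minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0. Here Y_g is tumor expression of gene g, X_gc is its reference expression in cell type c, and f_c is abundance.
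5. Correlate CD4 with CD8 across tumors. **If Pearson r ≤ -0.3, take each tumor's most expressed remaining signature gene and remove the union from all tumors and the reference.**
6. **Refit, and repeat the removal until r exceeds -0.3.** Carry those estimates forward.

Publish the gene list with the starting and final correlations. You chose when to stop, so the final r is neither validation nor biology. Make sure the losses were small and discriminating markers remain. If they are exhausted, or r won't recover, merge the subsets into T cells.

The threshold is heuristic, and better agreement with real subset counts hasn't been established. Check against CD4 and CD8 staining, and believe an inverse pattern that it confirms. Methylation-based leukocyte fractions only check overall infiltration.

Finally, compare each coefficient only across your bladder tumors. A larger CD4 than CD8 coefficient doesn't mean more CD4 cells.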